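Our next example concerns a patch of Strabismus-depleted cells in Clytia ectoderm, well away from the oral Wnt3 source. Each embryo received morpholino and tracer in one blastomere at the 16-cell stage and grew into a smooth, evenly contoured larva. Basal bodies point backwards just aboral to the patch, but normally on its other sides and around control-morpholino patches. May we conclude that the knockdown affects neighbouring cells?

Recall when such a conclusion would be risky. A transplant that heals incompletely can stand out as a rosette ringed by elongated cells, and act as an aboral pole without any knockdown. That is why grafts need their integration scored in three dimensions before anyone interprets polarity.

These patches, however, arose by injection and grew in place within a smooth sheet. There is no graft to integrate and no protrusion, so we can proceed with the ordinary comparison.

For each cell, draw the vector from apical centroid to basal body and take atan2(Δy, Δx). Count offsets shorter than 1 µm separately as unpolarised. Obtain circular means and spreads for the patch and its oral, lateral and aboral surroundings, then compare with controls, treating each embryo as one replicate. The patches are far enough from Wnt3 that masking is not a concern.

If the reversal in untraced cells holds across embryos, then yes, the knockdown alters its neighbours' polarity. Aboral reversal with the other sides spared is just what we expect from losing Strabismus.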